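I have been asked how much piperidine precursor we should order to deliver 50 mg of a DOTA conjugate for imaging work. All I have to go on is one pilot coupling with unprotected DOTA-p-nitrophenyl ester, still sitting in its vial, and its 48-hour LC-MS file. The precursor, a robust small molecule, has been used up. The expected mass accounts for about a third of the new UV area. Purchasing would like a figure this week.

Scaling from that third is tempting, but it could make me order far too much. The pilot may be unfinished, with usable conjugate tied up as mono-, di- and tri-nitrophenyl adducts that revert to product on warming. The order should rest on what I can isolate after recovering them.

My first task is to extract ions for M = precursor + 386.18 + 121.02n, for n = 0 to 3. Adding up their UV areas gives only a rough ceiling, because each nitrophenyl group contributes absorbance.

If anything above n = 0 shows up, the vial gets 3 hours of stirring at 70 °C just as it is, still basic and unconcentrated. I will confirm by LC-MS that those signals have collapsed into product, then purify on C18, freeze-dry and weigh.

The moles to order equal the moles of conjugate required divided by that isolated fractional yield, allowing for counterions and a margin. I cannot promise an improvement beforehand. Nobody is sure where the adducts originate, and reagent lots may differ, so I will repeat the mass search on the full batch.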